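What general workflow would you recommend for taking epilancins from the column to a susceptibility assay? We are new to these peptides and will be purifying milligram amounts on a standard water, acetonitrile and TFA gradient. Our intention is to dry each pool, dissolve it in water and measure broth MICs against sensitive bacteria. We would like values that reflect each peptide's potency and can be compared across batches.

Lyophilize every preparation from 2 mM HCl at least three times before it goes into an assay. With drying and water alone, an epilancin purified on your gradient will look much weaker. The improvement is known for epilancin 15X, and the same handling is the best bet for its relatives, although they may gain more or less.

Drying removes free TFA but leaves trifluoroacetate bound as a counterion, and this is the likely reason for the poor activity. HCl turns that counterion into volatile TFA and supplies chloride in its place.

The whole procedure takes four to five days. Begin by diluting the pooled fractions with water until they will freeze properly, and freeze-dry them. Dissolve the residue in 2 mM HCl. A useful starting volume is 3 mL per mg, which provides about two equivalents of acid per basic group for a 3 kDa peptide with eight such groups. Do not try to save time with much stronger acid, as it can harm dehydroamino acids. Freeze the solution in liquid nitrogen and lyophilize it overnight. Then add fresh acid, freeze and dry at least twice more.

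Dissolve the last residue in sterile water and determine the peptide concentration at this stage. A figure obtained earlier will miss both the handling losses and the change in salt mass. Use mass spectrometry to confirm that the molecule is intact. Any statement that trifluoroacetate has been eliminated needs its own measurement, by ion chromatography or fluorine NMR.

For sensitive strains, prepare a twofold series spanning 20 to 0.01 µM. Exchanged epilancin 15X should inhibit sensitive staphylococci below roughly 1 µM, but another species or a single changed residue can alter an MIC more than tenfold.

Adopt one fixed version of this procedure for every batch and analog, so that you do not mistake handling differences for structural ones.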